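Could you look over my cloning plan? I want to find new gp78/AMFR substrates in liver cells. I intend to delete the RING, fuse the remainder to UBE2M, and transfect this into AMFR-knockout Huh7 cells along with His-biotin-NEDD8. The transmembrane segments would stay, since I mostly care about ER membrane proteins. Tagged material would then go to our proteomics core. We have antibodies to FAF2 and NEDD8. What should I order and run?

Order two more constructs now: UBE2M fused to the cytosolic CUE domain, and to CUE+G2BR. Your planned fusion is expressed in transfected cells, but it labels poorly and gives no detectable FAF2 modification. Both short versions label more and do modify FAF2, although FAF2 is membrane-anchored. Nobody knows why.

1. Transfect all three side by side with your tagged NEDD8. Use unfused AMFR as the baseline, and add free UBE2M and a binding-defective fusion to reveal labeling that needs no binding.
2. Blot for each fusion, overall NEDD8 conjugates and modified FAF2. A stronger smear alone is insufficient, because CUE might catch ubiquitinated proteins broadly.
3. Purify material from qualifying constructs on nickel, then streptavidin. Look for FAF2 and BAG6 in the results, and disregard AMFR, whose peptides probably come from the fusion.
4. Confirm new hits by endogenous co-immunoprecipitation, binding to purified AMFR lacking its membrane region, and denaturing ubiquitination assays with and without AMFR overexpression.

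The short constructs' advantage isn't established for substrates recognized inside the bilayer, so keep the long one in your comparison. Send the core only fusions that boost overall labeling and modify FAF2, ideally two. If none does, redesign first.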